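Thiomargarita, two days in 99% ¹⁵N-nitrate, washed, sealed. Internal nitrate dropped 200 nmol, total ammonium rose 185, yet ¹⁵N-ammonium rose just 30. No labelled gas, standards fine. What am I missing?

You're most likely missing the unlabelled nitrate already in the vacuoles. Thiomargarita stores it at up to several hundred millimolar, so two days in 99% tracer can leave the internal pool mostly ¹⁴N. Your total balance is good: 185 of 200 nmol appeared as ammonium, which fits reduction to ammonium with little or no gas. Getting 30 nmol of ¹⁵N in that 185 simply implies a pool at about 16% ¹⁵N.

To confirm it, lyse some cells taken just after washing and measure the enrichment of their nitrate, by the denitrifier method or chemical conversion to N₂O. Leftover extract from your nitrate assay should do, even from the endpoint, since consumption barely changes enrichment at this level. If it comes out near 16%, divide labelled ammonium by that measured fraction and the budget closes. You need this independent measurement, because correcting with the 16% inferred from the ammonium would be circular.

If the nitrate is much more enriched, some of the ammonium probably came from protein breakdown in damaged cells or sheath bacteria, and some label went elsewhere. In that case, check cell integrity and look for ¹⁵N in nitrite, biomass and nitrate leaked to the medium.

Next time, measure both amount and enrichment of nitrate and ammonium at time zero and three or four later points, using cells of similar size. Longer loading will strengthen the signal, but you don't need full labelling once the starting value is known. Before ruling out gas, make sure you checked mass 29, since at 16% enrichment only about 3% of any N₂ would be mass 30, against 27% at mass 29.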